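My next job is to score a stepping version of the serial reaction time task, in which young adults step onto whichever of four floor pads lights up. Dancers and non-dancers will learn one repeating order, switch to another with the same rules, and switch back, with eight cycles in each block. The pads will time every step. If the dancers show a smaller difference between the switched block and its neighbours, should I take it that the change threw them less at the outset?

What catches my attention is that these groups may adapt at different speeds. Dancers could be thrown just as much, recover sooner, and end up with a lower block average. Slow recovery after switching back would also shrink a group's contrast by lifting its baseline.

On screen-based tasks, anticipatory gaze can start moving to the new order within two or three cycles, and back as promptly. I can't assume that timing for stepping, and the size of any response time bias is an open question.

So I need each group's median correct step time, cycle by cycle, beside the ordinary score. Within each block I'll subtract cycles 7–8 from cycles 1–2, and correct the switch and return values by subtracting the last training block's.

If the starts are meaningfully slow, I'll try switched cycles 1–2 minus training cycles 1–2. That isn't a validated measure, so I'll test its split-half reliability and report both comparisons. If the dancers start equally slowed and then improve faster, I won't claim that they were thrown less.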